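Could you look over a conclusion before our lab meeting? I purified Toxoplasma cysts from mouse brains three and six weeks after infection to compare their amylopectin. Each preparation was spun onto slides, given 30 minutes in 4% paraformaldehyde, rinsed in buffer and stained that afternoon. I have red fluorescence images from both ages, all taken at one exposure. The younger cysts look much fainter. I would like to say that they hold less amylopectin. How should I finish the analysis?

Your reading is reasonable, and you can quantify the images as they are. Faint periodic acid–Schiff fluorescence can mislead when cysts have been fixed and stored in methanol at −20 °C, which lowers the signal. Yours went from paraformaldehyde through buffer to staining within a day, so neither methanol nor slide age explains the difference.

1. Take about 30 randomly chosen cysts per age, and confirm that the brightest are not saturated.
2. Outline each cyst in its central optical section.
3. Sort its pixels into background, low, intermediate and high bins. Try cutoffs of 10, 25 and 50 on an 8-bit scale, adjust them to your histograms, and apply the final values to both ages.
4. Divide each bin's count by the cyst's total pixels, then compare the ages.

If you have not checked specificity, digest a spare slide with amyloglucosidase before staining. It should lose most of its signal relative to a buffer-only control. You can then report lower relative amylopectin at three weeks, which is biologically plausible that early in infection.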